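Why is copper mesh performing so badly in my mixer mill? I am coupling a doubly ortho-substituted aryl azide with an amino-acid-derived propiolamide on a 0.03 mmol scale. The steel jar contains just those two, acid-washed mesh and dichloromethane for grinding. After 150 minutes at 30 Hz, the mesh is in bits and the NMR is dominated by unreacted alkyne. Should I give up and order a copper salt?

Keep the mesh for now, add sodium ascorbate, and allow 6–8 h. People leave the reductant out because copper metal has to be oxidized to become Cu(I), but it can help anyway. It may free Cu(I) from the oxide layer and keep it reduced, although that is unproven. Hindered partners are also slow, so your attempt could show only a small fraction of the achievable yield.

Use alkyne, azide and ascorbate in a 1:1.5:1 molar ratio, with clean, dry mesh weighing eight times as much as the alkyne. For every milligram of solids, mesh included, add about 0.23 µL dichloromethane. Your azide must withstand heat and impact and carry no residual sodium azide, an explosion hazard with both copper and this solvent.

Stay at 30 Hz and run a second jar without ascorbate. Follow both by internal-standard NMR at 3, 6 and 8 h, and stop when conversion flattens. Look for etching on the pieces as a rough sign of activation.

The supporting evidence is slim, which makes your control worthwhile. If you do try a salt, compare it with mesh at equal milling times.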